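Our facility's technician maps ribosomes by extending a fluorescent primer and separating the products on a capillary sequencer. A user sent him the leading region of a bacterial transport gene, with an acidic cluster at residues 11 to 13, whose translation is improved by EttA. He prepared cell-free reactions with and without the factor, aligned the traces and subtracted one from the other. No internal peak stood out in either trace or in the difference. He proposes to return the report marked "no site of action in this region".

The report should wait. A capillary instrument reads the same extension products as a gel, so it too detects only ribosomes that remain bound. An acidic cluster this early can destabilise them, and they probably leave the RNA. Both traces can then be flat at a real site, and neither subtraction nor higher detector gain will recover a complex that is gone.

The most useful change is a third treatment, EttA-EQ2. Its two catalytic Walker B glutamates are replaced with glutamines, so it binds ribosomes with a vacant E site and stays there. He should proceed as follows.

1. Obtain purified active and mutant protein. When producing the mutant, keep expression off until induction, as it stops bacterial growth.
2. Make a second template in which asparagine or glutamine replaces each acidic residue of the cluster.
3. Run both templates with buffer, with active EttA and with EttA-EQ2, trying 5 µM protein first. Expect a start-codon peak from the mutant. Enough ribosomes can still escape to reach the cluster, but reduce the dose if that peak is the only one.
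4. Add ribosome-free samples and a thiostrepton or retapamulin sample for each template. Calibrate positions with sequencing reactions made from the same labelled primer.
5. Assign each P site about 15–16 nucleotides upstream of the stop.
6. Overlay native and neutralised traces within each treatment, and retain only internal peaks lost on neutralisation. The mutant inhibits translation, so a new peak alone is insufficient.

A retained peak found with EttA-EQ2 but absent with buffer points to capture of an unstable complex, and a smaller one with active EttA would still fit rescue. A buffer peak that active EttA removes would instead indicate a rescued stable stall.

The revised report should say that this approach rests on sparse, qualitative evidence. The user will need reporter point mutations to identify the responsible residue, and an assay for released peptidyl-tRNA before claiming that ribosomes drop off.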